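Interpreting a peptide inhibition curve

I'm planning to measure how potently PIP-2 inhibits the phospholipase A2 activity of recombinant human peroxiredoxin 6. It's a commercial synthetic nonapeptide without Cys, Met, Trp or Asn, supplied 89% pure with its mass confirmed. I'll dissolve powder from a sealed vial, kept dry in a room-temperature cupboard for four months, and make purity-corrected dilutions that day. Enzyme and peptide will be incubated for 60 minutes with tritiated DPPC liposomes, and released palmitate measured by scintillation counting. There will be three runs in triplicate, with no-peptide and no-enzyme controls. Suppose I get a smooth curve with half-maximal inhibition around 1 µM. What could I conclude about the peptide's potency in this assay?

The midpoint reflects potency provided that the dilutions contain about as much intact peptide as you calculate. Four months at room temperature raises the question of degradation, which would make the peptide look weaker than it is. However, this sequence lacks the residues most prone to oxidation (Cys, Met and Trp) and rapid deamidation (Asn), and a dry, sealed powder has little water available for hydrolysis. About half of the material would have to be lost to shift the midpoint twofold, which is implausible under these conditions. A loss of a few percent would disappear within ordinary variation between runs. Storage is therefore no reason to discount the curve, and your dilutions are fresh and already corrected for purity.

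Subtract the no-enzyme counts, express activity as a percentage of the no-peptide control, and fit it against log concentration separately for each run. Report the geometric mean of the three IC50 values with their range or confidence interval, treating the triplicates as technical repeats. Give the maximal inhibition too, along with the enzyme concentration, liposome composition, pH and 60-minute incubation, since an IC50 belongs to its assay conditions and is not itself a binding constant.

You could conclude that PIP-2 inhibits the phospholipase A2 activity of recombinant human peroxiredoxin 6 in a concentration-dependent manner, with an IC50 of about 1 µM in this assay.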